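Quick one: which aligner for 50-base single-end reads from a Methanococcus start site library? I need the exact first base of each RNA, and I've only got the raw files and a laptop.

Use Bowtie 2 in end-to-end mode. It handles a Methanococcus genome easily on a laptop and won't soft clip the first base, as BWA-MEM or local alignment can.

1. Install Bowtie 2, cutadapt, samtools and bedtools through Bioconda (under WSL on Windows). Download your strain's genome, including any plasmids, and index it with bowtie2-build.

2. Remove the 3′ adapter with cutadapt, keeping reads of at least 16 bases, trimmed or not. Do this even for a gel-selected library, because short inserts can get through and their adapter tails prevent alignment. If your protocol adds a UMI or linker before the RNA, extract exactly those bases, but never quality trim the 5′ end.

3. Align with --end-to-end --very-sensitive, then sort with samtools and keep reads with mapping quality of at least 10. This drops ambiguous hits, including most from repeated rRNA genes.

4. Run bedtools genomecov with -ibam, -5 and -d, once with -strand + and once with -strand -. This counts first bases in one-based coordinates and handles minus-strand reads, whose start is the rightmost aligned base. If short inserts are common, count them separately, as they may come from different loci.

Don't remove duplicates unless you have UMIs, because reads from a real start site all share a position.

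Finally, inspect a few strong genes in IGV. You should see sharp peaks on the gene's strand, with a TATA box roughly 25 bases upstream. Frequent mismatches at the first base suggest leftover linker or nontemplated additions, which you should trim before recounting.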